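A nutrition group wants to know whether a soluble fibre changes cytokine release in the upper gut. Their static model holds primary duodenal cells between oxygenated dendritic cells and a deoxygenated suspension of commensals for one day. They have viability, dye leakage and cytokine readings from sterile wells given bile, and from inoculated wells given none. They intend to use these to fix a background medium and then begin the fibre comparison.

Each reading reflects what bile and bacteria do in that particular well, and each can change the other's effect. Write the damage above sterile, bile-free hypoxic wells as:

D(combined) = D(bile) + D(bacteria) + I.

D(bile) can be large because hypoxic epithelium tolerates bile poorly. D(bacteria) can be large because commensals overgrow in static medium. The interaction I can be negative enough to cancel both. The existing wells contain no information about I, so they cannot select the medium.

It follows that D(combined) must be measured directly. With dendritic cells and final oxygen conditions, cross 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine) with the presence or absence of bacteria. Accept inoculated conditions whose live/dead staining and Lucifer Yellow permeability match that baseline within replicate variation, however badly the separate components perform. Choose the accepted dose nearest the fasted level of 4 mM.

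Only then test fibre, since too little bile could leave cytokines reporting overgrowth and barrier failure. Support for this cancellation is limited, so repeat the titration for each donor and community.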